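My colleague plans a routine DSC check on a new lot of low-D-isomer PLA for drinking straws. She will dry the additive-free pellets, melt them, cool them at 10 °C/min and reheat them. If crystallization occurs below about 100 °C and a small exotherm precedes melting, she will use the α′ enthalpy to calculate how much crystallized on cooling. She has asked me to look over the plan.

Traces of this kind arise because PLA crystallizes slowly. Cooling at 10 °C/min leaves a small amount of the less ordered α′ form, more grows by cold crystallization during reheating, and its conversion to α releases heat just before melting.

Those signs become misleading when the polymer contains about 15 wt% PEG 1000. Such a blend has the low cooling peak and the late exotherm, with no cold-crystallization peak, but forms α as it cools. The α′ enthalpy then overestimates cooling crystallinity by a factor near 1.3. For that material, I would ask for separate assignments for the two scans and a diffraction pattern of the cooled specimen.

Her pellets contain no plasticizer. For neat low-D PLA under this program, the conventional reading is correct and diffraction already supports it, so I see no need for extra measurements.

She should integrate the cooling signal from the melt to T (°C), using the extrapolated melt baseline, and divide the heat per gram by 20.9 + 0.74T − 0.0011T² J/g. I approve the plan as written, with α′ as the reference.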